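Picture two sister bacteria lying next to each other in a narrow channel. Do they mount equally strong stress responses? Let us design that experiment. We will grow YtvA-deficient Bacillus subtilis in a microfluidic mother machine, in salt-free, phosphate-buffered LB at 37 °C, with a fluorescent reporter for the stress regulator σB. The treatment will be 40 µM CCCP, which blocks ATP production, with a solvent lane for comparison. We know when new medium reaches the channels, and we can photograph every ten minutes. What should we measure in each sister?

Most of you would take the height of the early fluorescence peak, and you would be right. Let us see why, because the choice depends on the stressor.

Early scoring fails when a response takes hours to develop. Give this strain 60 µg/ml mycophenolic acid in this device, and the reporter needs around three hours just to reach half its maximum, after which it goes on up and stays high. Compare sisters during the first hour of that treatment and you are comparing responses that have barely begun. You would have to locate the plateau with a long pilot and score there.

Now look at what is in our syringe. It is 40 µM CCCP, and under these very conditions its signal is halfway up within thirty minutes, peaks and falls away. There is no slow climb to wait for, and a reading hours later would miss the event we care about.

So start the clock when CCCP reaches the cells and film the pulse. Subtract each cell's baseline from its peak, and plot one sister against the other.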